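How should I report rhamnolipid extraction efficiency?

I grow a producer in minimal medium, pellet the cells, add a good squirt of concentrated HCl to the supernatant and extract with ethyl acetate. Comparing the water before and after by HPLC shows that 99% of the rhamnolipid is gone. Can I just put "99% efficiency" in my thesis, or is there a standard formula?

That unmeasured squirt matters. Overacidifying, like underacidifying, builds a layer between the phases that apparently retains rhamnolipid, so 99% gone could mean only half collected.

Use a meter and stop at pH 3.0, fixing overshoot with NaOH before extracting. Then assay the ethyl acetate itself and report recovery = (organic concentration × measured organic volume)/(starting concentration × starting volume).

The evidence for 3 is narrow, so check pH 2, 3, 4 and 5 in triplicate with your culture. Keep whichever gives the highest recovery and the least material between the layers.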